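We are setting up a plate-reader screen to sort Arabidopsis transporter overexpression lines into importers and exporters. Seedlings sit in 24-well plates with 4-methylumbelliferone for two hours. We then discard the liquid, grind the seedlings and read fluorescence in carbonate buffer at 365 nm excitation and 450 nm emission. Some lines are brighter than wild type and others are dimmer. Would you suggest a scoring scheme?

The natural first move is to normalise to wild type and call the bright lines importers. That can put exporters in the wrong bin. Seedlings turn this dye into glycosides that are nearly dark at your settings, and export can diminish that dominant pool even as free dye increases.

Build the score from totals instead.

1. Match seedling mass, include dye-free wells, and save the liquid. Freeze it and the seedlings at harvest.
2. Read extract and liquid with and without β-glucosidase digestion, adding carbonate only afterwards. Confirm full hydrolysis using spiked 4-methylumbelliferyl glucoside.
3. Use standards prepared in each matrix to turn digested readings into moles per well.
4. Score each line as seedling total/(seedling total + liquid total).
5. Compare the combined total with the dose. Investigate low or uneven recovery, which may reflect conjugates that resist the enzyme.

Lines scoring below wild type, with extra dye in the liquid, are candidate exporters however bright they first looked. Those scoring above it, with less in the liquid, are candidate importers.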